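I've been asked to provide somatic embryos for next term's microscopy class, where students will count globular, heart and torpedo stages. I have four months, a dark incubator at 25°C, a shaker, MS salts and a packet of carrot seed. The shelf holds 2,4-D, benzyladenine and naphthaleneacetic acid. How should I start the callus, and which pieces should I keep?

My instinct is 2,4-D, then pick the friable tissue. That is a stock recipe, though, and stock recipes can mislead when carried into material where they were never established. Mature Catalpa bungei embryos give only brown, dying callus on 2,4-D with little cytokinin, for reasons unknown. Their productive route starts with benzyladenine-rich medium and green, compact callus, which goes through DKW medium and back to MS.

Am I carrying the recipe anywhere new? No, the seed is carrot, the textbook system for inducing embryogenic cultures with 2,4-D. The Catalpa exception gives me no reason to change it.

I'll germinate sterilised seed, put hypocotyl segments on MS with 1 mg/L 2,4-D, and keep the pale yellow, friable callus. After bulking it up in suspension, I'll wash it into hormone-free medium to let the embryos develop.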